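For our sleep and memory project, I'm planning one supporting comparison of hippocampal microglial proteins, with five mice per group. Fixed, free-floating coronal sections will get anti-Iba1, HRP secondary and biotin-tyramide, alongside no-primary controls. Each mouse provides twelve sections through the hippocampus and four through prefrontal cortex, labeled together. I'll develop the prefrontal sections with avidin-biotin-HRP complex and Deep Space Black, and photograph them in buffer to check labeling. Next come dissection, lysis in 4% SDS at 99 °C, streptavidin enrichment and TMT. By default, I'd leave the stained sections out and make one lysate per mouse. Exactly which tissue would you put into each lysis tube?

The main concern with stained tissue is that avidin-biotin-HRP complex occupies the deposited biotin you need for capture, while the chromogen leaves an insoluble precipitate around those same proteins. Whether hot SDS overcomes that matters only if the stained sections contain tissue you want. Do they? You are developing just the four prefrontal sections, and your comparison is hippocampal. Even with perfect recovery, they would add microglial proteins from another region, and running them separately would add no animals. Leaving them out costs no hippocampal material, and they have done their job by reporting on the shared labeling reaction.

The same logic applies within the other twelve sections. Coronal slices include cortex and thalamus with their own labeled microglia, which streptavidin cannot tell apart from hippocampal ones, so your dissection supplies the regional specificity.

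Go ahead with your default. Into each tube, put the hippocampus dissected from one mouse's twelve labeled, unstained sections, using the same boundaries throughout. Pooling within a mouse gives the most material while preserving five independent replicates per group, or ten experimental lysates. Dissect the no-primary hippocampal tissue in the same way and lyse it in its own tubes.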